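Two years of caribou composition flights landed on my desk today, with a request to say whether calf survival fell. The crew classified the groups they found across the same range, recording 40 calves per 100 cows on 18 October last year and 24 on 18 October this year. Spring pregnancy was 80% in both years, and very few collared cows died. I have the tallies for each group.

I'll divide each ratio directly by the spring pregnancy rate. That gives survival to mid-October of 0.40/0.80 = 0.50 last year and 0.24/0.80 = 0.30 this year. The calculation assumes negligible cow mortality, which the collars support.

Would anything need adjusting first? If one flight had been in September and the other in November, I would have to estimate a date effect and carry its uncertainty through. Observed ratios can increase over autumn despite calf deaths, possibly because cows with young take longer to join the groups a crew can spot. But both flights were on 18 October. The gap is zero days, so no seasonal slope could change the difference, and I can use the figures as recorded.

What remains is ordinary uncertainty. I'll bootstrap whole groups within each year, include the error in the pregnancy estimates, and put an interval around the 20-percentage-point drop. If it excludes zero, I'll report lower estimated survival, with the usual note that grouping can vary between years even on the same date.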